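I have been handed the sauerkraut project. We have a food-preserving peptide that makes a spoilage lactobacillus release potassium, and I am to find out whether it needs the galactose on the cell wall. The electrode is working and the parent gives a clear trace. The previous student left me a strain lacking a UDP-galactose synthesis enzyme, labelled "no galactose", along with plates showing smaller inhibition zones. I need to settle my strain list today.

That deletion only hits precursor supply. If some galactose still reaches the wall, efflux could look normal and I would wrongly dismiss the sugar. Smaller zones cannot settle this, because growth and efflux can rank mutants differently. I need the galactosyltransferase deletion too. I will run both beside the parent at my working dose and duration, three times independently, accepting as negative only a strain that matches its untreated trace. I only know this problem from colicin N, so if the supply mutant responds, I will measure its wall galactose before interpreting it.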